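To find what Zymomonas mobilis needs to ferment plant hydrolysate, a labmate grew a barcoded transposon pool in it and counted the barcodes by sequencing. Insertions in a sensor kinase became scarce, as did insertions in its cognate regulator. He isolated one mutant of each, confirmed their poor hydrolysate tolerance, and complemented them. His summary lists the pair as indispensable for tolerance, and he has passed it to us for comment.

The screen supports a narrower statement, which is that disrupting either gene lowers tolerance. A library with one insertion per cell does not deliberately test loss of the entire pair, however many barcodes agree. The component left behind could be doing the damage, perhaps through stray phosphorylation. Complementation would correct that just as well as it would replace a needed function.

He should delete both coding regions without leaving a marker or frameshift, and make matching single deletions. He should then grow these with the parent in one batch of hydrolysate, including vector controls and strains with the missing genes restored at about their usual expression.

If the double is sensitive and the restored pair corrects it, the system is needed for normal tolerance. If the double matches the parent closely enough that the confidence interval excludes an important fitness loss, the pair comes off his list for this hydrolysate.

Support for this kind of discrepancy is limited, and insertion effects might also produce it. His rebuilt singles will help reveal whether the transposons were responsible.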